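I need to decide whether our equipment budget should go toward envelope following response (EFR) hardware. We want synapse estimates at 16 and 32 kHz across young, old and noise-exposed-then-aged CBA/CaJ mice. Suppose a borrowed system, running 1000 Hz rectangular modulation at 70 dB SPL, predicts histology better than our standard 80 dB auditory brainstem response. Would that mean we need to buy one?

First I must add wave 1 amplitude at 60 dB SPL to the comparison. In mice like ours, it predicts broad synapse loss better than the 80 dB amplitude and about as well as that EFR, so the supposed result would undervalue the rig we own. I'll average 512 clean trials of 5 ms pips and compare cross-validated errors in the same ears. Using both tests improves prediction only slightly, so I'll request the hardware only if its gain over 60 dB alone justifies the price.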